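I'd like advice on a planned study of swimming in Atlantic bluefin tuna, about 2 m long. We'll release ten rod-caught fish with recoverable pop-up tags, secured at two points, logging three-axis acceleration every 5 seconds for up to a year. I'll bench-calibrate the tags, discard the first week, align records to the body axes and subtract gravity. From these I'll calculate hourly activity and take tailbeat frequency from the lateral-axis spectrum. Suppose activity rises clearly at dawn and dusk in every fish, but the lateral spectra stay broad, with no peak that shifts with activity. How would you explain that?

Your two measurements ask different things of the same record. Activity needs only the typical size of the accelerations, whereas frequency needs samples close enough together to follow each oscillation. One reading every 5 seconds is 0.2 Hz, so your spectrum ends at 0.1 Hz. A 2 m bluefin probably beats its tail at roughly 1 Hz when cruising, and faster in bursts, completing several cycles between readings.

Those beats will be aliased into your narrow frequency range. For example, 1.00, 1.05 and 1.10 Hz would appear at 0, 0.05 and 0.10 Hz, and 1.20 Hz would return to zero. A mere 10% change in tailbeat rate can therefore sweep the entire spectrum, and ordinary variation within an hour will smear it into a broad floor. Bench calibration cannot reveal or cancel this, because it checks sensor gain and offset, while the fish adds rapid oscillation. Comparing active with quiet hours won't help either, since each folds differently.

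Tag wobble could also blur a peak, but two-point attachment should limit it, and even a perfectly rigid tag would give this result. There is no need to invoke irregular swimming or a constant tailbeat rate.

The activity pattern is more robust, because hundreds of instantaneous readings per hour still sample the spread of accelerations. However, gravity cannot be cleanly separated at this rate, so changes in pitch and roll will leak into the index. That error may not cancel across the day if the fish dive more at twilight, so compare it with depth records.

The broad spectra are best explained by undersampling, and tailbeat frequency cannot be recovered from these records. Dawn and dusk peaks would still indicate more movement, including manoeuvring. Before deployment, program bursts at about 20 Hz or more, lasting 30 to 60 seconds, as memory allows, or use tags that calculate tailbeat frequency onboard from fast sampling.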